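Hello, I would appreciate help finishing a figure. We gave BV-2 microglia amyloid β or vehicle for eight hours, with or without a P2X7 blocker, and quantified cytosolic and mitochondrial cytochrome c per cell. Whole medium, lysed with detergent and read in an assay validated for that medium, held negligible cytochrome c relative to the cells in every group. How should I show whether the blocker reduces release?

Use the cytosolic share, C/(C + M), where C and M are the cytosolic and mitochondrial amounts. That share can mislead when microglia export released cytochrome c in microvesicles, especially if P2X7 activity differs between groups. Your detergent-treated whole medium would have included such cargo, and it held almost none in any condition.

Calculate the share for each sample, then take amyloid minus vehicle separately with and without the blocker. Plot both increases and report their difference, with a confidence interval across independent experiments.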